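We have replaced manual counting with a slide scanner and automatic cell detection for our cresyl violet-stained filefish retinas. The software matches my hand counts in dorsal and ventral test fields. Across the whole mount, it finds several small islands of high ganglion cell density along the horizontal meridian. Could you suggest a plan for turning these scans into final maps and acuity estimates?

Inspect the raw images first, because your test fields validate only the periphery. Thick vitreous can stick most firmly along the meridian and keep stain from the densest cells. A continuous streak then becomes islands, with perhaps half or a third of its true peak. No detection threshold recovers unstained cells.

Compare staining within and between the islands with your test fields. Mark faint areas as missing data. If they touch the likely streak, scan another retina after thoroughly removing its vitreous. Report islands only if they recur in clean, evenly stained mounts.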